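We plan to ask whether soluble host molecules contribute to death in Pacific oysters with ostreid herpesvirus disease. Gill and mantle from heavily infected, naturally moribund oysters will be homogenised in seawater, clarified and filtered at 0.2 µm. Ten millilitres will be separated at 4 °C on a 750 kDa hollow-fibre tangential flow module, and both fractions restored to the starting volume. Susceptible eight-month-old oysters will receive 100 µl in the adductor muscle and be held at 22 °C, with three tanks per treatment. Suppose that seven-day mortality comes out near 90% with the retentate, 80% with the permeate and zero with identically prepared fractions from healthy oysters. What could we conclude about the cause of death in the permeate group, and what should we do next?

The tempting reading is that soluble host molecules killed the permeate group, because a herpesvirus, with a capsid over 100 nm across, should stay behind a 750 kDa membrane. Several alternatives need weighing first.

Injection injury, holding conditions, module leachates and normal tissue constituents are poor explanations, since identically prepared healthy fractions killed nothing. A tank accident is unlikely if all three tanks agree. Filtration at 0.2 µm should remove nearly all bacteria, although bacterial products and free viral proteins could pass both filters. Even a soluble cause would therefore not necessarily be of host origin.

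Passage of infectious virus is harder to dismiss. A molecular weight cut-off is a nominal rating, and a few large pores, a damaged fibre or an imperfect seal could let some virions through. The starting tissue is heavily infected, the recipients are susceptible, and 22 °C permits disease. Because virus multiplies, a small leak could produce nearly the same seven-day mortality as the retentate. Mortalities of 80% and 90% thus say little about relative dose, and healthy fractions cannot resolve the matter because they lack both the infection and the host response.

The recipients offer the most direct test. Viral DNA in the permeate alone could be harmless fragments, while a negative result could miss a small infectious dose. A steep rise in viral load within injected animals would show that infection had been transferred.

The supportable conclusion is only that something associated with diseased tissue reached the permeate and was lethal. The next step is to measure viral DNA by qPCR in both fractions and in recipients sampled shortly after injection, over the first three days and when moribund, with healthy-fraction recipients alongside to reveal any reactivated background infection.

The expected finding, with moderate confidence, is that permeate recipients will develop loads comparable to those of retentate recipients, indicating viral breakthrough and leaving any host contribution unproven. Only if they die without viral amplification should work move on to identifying a soluble factor and its origin.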